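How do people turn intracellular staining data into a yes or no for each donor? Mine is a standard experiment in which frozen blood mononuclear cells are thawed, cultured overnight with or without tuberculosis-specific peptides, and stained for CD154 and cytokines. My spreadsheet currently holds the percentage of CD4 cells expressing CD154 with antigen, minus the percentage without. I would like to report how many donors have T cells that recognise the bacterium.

**Best answer:** That column could give you far too many positives. CD154 is often expressed by a sizeable background population in overnight cultures. When two wells differ only by chance, subtracting one from the other gives a positive number about half the time. Stimulation can also add non-specific activation, which the control well never sees. The resulting rate is not even a safe minimum for sensitisation.

Base the decision on cytokines instead.

1. Go back to the files and look at CD154, IFN-γ, TNF and IL-2 in the control wells, before any subtraction.
2. Build a Boolean gate within CD4 cells for IFN-γ OR TNF OR IL-2. This is the most important change. Keep cells that also express CD154, and list those with CD154 alone separately.
3. For every donor, give the positive and total counts from both wells to the Bayesian mixture model MIMOSA. Alternatively, arrange positive and negative counts by well in a two-by-two table, run a one-sided Fisher's exact test, and adjust the p-values by Benjamini–Hochberg.
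4. Enter "yes" when two conditions both hold: the false discovery rate is 0.01 or less, and the antigen well reaches at least threefold the control frequency. The first guards against sparse events, and the second against small shifts on a large background.
5. Restrict any memory or activation profiling to the "yes" donors. In the others, you would mostly be profiling background cells.

A "no" can conceal a weak response. Nor is CD154 alone a proven artefact: the supporting data are limited, and other laboratories have had mixed results. Find out how it behaves in your hands by processing donors from your population with known positive and negative interferon-gamma release assays in exactly the same way. Include paired samples spanning conversion if you can. Trust a readout only if it tells those groups apart.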